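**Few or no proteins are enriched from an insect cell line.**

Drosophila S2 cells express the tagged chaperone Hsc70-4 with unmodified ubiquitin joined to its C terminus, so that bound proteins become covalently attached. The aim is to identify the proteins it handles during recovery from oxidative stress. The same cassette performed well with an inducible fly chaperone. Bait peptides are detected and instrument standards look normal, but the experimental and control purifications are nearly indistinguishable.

**Suspect ubiquitin residue 48 first.** A lysine there can probably seed chains that route the fusion and everything it has trapped to the proteasome. Baits that normally assist degradation deserve the most suspicion. The loss can be almost total even when a close paralog works, so the cassette's history offers no assurance. Changing linkers or depleting the endogenous chaperone leaves this lysine in place.

**Rebuild, and then repeat the measurement.**

1. Replace lysine 48 with arginine (K48R). This is the essential change. Apply it to the inducible chaperone too if you will compare them.
2. Derive ΔGG controls by deleting ubiquitin's last two glycines from the new constructs, and prepare cells expressing tagged ubiquitin without a bait.
3. Blot for the tag. Continue when the active fusion produces a ladder that ΔGG lacks.
4. Collect around twelve active and twelve ΔGG isolations per condition, using denaturing buffers.
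5. Scale intensities to the amount of bait recovered, and impute gaps from the bottom 5% of intensities. For each protein, use enrichment = mean active intensity / mean ΔGG intensity.
6. Generate p-values from 1,000 random reassignments of the sample labels, and apply a 5% false discovery rate.
7. Remove proteins captured by ubiquitin alone. Repeat independently and rank recurring hits highest, expecting that half or more of a list may not appear every time.
8. To distinguish clients from co-chaperones, look for partners lost with a substrate-binding mutant corresponding to human HSC70 V438F.

**Verify the repair.** The fly counterparts of HOP, HIP and HSP90 should be enriched.

**Know the limits.** Support for this fix comes from one human line, with degradation only inferred, so its effect in flies is uncertain. One plausible but untried test is to see whether brief proteasome inhibition strengthens the wild-type ladder more than the K48R ladder.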